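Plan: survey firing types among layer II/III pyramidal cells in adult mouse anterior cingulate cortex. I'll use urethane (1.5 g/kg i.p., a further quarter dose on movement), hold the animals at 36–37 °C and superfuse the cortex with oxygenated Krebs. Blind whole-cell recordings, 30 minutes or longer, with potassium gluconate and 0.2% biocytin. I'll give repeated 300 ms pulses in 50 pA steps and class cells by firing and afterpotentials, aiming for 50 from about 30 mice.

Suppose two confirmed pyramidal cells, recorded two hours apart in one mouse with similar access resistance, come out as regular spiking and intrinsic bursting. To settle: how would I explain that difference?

A current step tests how a cell's own conductances turn depolarization into spikes. Bursting arises when persistent sodium or calcium currents sustain an afterdepolarization large enough to trigger further spikes. In regular spiking cells, potassium currents dominate after each spike, giving separate, adapting spikes.

Could anaesthetic depth have shifted enough in two hours to account for this? Urethane affects resting potential and network activity, but it is cleared very slowly and gives a steady state for many hours. Modest drift or a top-up should mainly change the current needed to reach threshold, which the step series covers. Repeated pulses over 30 minutes also sample both up and down states, so a consistent burst with its afterdepolarization is unlikely to reflect a passing state.

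I would therefore explain the difference as two pyramidal cells with different intrinsic membrane properties, probably a different balance of inward and potassium currents, perhaps with different dendritic structure. I will count one as regular spiking and one as intrinsic bursting, and compare their shapes in the biocytin fills.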